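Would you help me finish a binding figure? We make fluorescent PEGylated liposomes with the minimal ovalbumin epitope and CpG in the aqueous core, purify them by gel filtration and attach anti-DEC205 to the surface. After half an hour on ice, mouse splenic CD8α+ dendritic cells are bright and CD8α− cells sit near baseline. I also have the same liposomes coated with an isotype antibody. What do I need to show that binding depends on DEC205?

An ordinary isotype comparison and receptor block will do. Extra work is needed when a minimal epitope or phosphorothioate oligonucleotide is exposed on an antibody, where it can bind dendritic cells itself and leave staining that receptor blockade cannot remove. Your peptide and CpG are inside purified liposomes and cannot contact the cell surface during this stain. You therefore have no reason to add peptide or oligonucleotide competitors, or to redesign the antigen.

1. Confirm that the targeted and isotype liposomes have similar size, dye content and antibody density, so that their brightness can be compared fairly.

2. Apply your normal Fc block and keep the cells on ice. Gate live, single conventional dendritic cells and divide them by CD8α. Include a tube without liposomes to establish background for each subset.

3. Run a dilution series of both preparations at equal particle concentrations. Select a dose that gives clear staining while remaining below the plateau.

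4. At that dose, compare untreated cells with cells given 100 µg/ml unlabelled anti-DEC205 for 15 minutes beforehand. Leave the blocker present during staining and wash all tubes identically.

5. Record median fluorescence and calculate the blocked fraction for CD8α+ cells as (unblocked − blocked)/(unblocked − background). Simply show the medians for CD8α− cells, since a ratio is unstable when there is hardly any signal to block.

6. Repeat with independent spleens and liposome batches, and plot the individual values.

If the isotype particles stay near baseline and blockade brings the CD8α+ signal down to about that level, report DEC205-dependent binding. Your present subset pattern already fits that reading. Should you later want to claim better uptake or T-cell priming in mice, measure those outcomes directly against the same isotype liposomes.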